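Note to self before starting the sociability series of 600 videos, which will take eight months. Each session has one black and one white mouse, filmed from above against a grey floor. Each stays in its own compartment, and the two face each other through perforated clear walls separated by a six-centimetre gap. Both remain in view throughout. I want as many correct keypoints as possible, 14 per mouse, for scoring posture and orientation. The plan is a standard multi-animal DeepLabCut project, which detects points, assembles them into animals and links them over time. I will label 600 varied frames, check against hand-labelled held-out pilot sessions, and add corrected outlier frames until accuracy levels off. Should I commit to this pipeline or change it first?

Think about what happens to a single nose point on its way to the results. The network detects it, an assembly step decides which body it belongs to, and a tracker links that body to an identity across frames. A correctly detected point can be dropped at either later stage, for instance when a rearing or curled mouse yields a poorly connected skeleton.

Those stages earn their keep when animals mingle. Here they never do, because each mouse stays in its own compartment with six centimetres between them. So how often would either stage actually fail here? Assembly becomes difficult when a nose lies close to two plausible necks, or when one body hides part of another. Even with both mice pressed against their walls, each nose is much nearer its own head than the other animal's, and neither can cover the other from above. Linking becomes difficult when paths cross or an animal disappears, and these two stay apart and in view. One is also black and the other white, so any swap would be obvious.

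That leaves the rearing or curled mouse. A point hidden under its own body is hard for any pipeline, while visible points in unusual postures are what varied labels and corrected outliers teach the network to find and connect. The same corrections deal with stray reflections in the clear walls, and the grey floor gives contrast for both coats. I therefore expect few good detections to be lost, and little to be gained from rebuilding the workflow.

Commit to the multi-animal project as planned. Label the 600 varied frames and refine until accuracy levels off. When you score the held-out pilot sessions, count a visible point with no prediction as an error, so that the figure reflects the number of correct keypoints you will get.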